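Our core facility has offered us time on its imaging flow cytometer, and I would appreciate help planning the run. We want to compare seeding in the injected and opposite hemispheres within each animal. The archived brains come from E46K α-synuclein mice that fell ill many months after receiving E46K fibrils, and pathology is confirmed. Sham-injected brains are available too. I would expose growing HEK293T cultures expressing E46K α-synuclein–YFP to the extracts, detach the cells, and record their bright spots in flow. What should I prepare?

Before booking the instrument, make a line expressing full-length E46K,A53T α-synuclein–YFP. A reporter with only the matching mutation can miss these brain seeds altogether, and a cytometer cannot record aggregates that the cells never accumulate. Your paired design would then compare two background readings.

The suspected reason is that these aggregates grow too slowly to keep up with daily cell division. Keeping E46K would preserve compatibility with the seed, and adding A53T would accelerate growth. This mechanism has not been shown directly, and the recommendation rests on little evidence, so spend your first session testing both lines against pathology-confirmed and sham brains. Recombinant fibrils alone could make an unsuitable line look adequate.

Harvest at about four days, sum the spot fluorescence, and divide by the number of single cells analyzed. Judge each line against its own sham value, then run both hemispheres in the one with clearer separation. If a hemisphere reads negative, check it for phosphorylated and insoluble α-synuclein before concluding that seeds never reached it.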